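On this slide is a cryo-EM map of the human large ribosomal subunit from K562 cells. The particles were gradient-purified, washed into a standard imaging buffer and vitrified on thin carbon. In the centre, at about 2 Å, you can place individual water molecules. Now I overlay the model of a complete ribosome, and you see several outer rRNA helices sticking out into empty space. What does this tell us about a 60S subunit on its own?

It tells us little until we have tested the preparation. Most of you will have answered that the helices are mobile. But washing took away the gradient's sucrose, and without it isolated subunits can stick together or become disordered on the outside. That can happen on carbon, and with a centre this good.

The test is to make the sample again and leave sucrose in. Bring the fractions to 12% with a single sixfold dilution, and hold them there as you concentrate to around 2 µM. At the plunger, dilute tenfold, giving 200 nM particles in 1.2% sucrose. Next, put the old and new maps side by side, matching particle counts and filtering each to about 6 Å. If the helices come back, suspect the handling. Do not expect perfection, because some peripheral motion is real.

Why might this work? Sucrose may shield particles at the concentrator membrane or the air–water interface. We do not know which, so we cover both. The evidence is limited, so try neighbouring concentrations as well.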